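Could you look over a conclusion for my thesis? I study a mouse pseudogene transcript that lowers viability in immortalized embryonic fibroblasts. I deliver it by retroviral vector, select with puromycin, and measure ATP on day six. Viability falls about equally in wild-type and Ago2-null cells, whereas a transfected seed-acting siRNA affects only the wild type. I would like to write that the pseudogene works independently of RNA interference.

An Ago2-null cell can stop responding to a transfected siRNA's seed and still respond to vector-expressed shRNAs. Your siRNA therefore cannot show that silencing is unavailable to a retroviral transcript. The evidence comes from a few RNAs in one human cell background, and labs disagree, so test it in your fibroblasts.

Put at least two shRNAs known to reduce mouse cell viability through their seeds, plus a scrambled control, into comparable retroviral vectors. Run them beside the pseudogene with the same puromycin schedule. Verify expression, then divide each day-six ATP signal by that of its negative control in the same genotype.

If the shRNA ratios return to about one in the null cells while the pseudogene ratio stays low, you can argue against RNAi. If the shRNA ratios stay low too, the knockout cannot decide the matter, and you should repeat with more Argonautes removed.

For now, your thesis can say, "Ago2 is not required in these fibroblasts, and RNAi remains possible."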